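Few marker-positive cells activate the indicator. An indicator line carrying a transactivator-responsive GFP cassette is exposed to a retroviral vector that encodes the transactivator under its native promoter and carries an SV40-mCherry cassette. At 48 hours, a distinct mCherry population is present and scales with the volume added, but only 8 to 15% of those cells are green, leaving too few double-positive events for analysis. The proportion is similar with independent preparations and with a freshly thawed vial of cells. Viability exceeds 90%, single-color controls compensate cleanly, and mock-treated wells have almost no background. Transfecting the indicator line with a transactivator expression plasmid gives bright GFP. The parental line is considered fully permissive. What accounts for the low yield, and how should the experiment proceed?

The likeliest explanation is that most transduced cells make too little transactivator, which can be normal even in permissive cells. SV40 drives mCherry independently, so a red cell can carry a silent or defective provirus. In foamy viruses, Tas expression must start from a weak internal promoter, so 8 to 15% at 48 hours is plausible with nothing broken, though the fraction may differ between constructs and cell lines. An LTR that depends on its own transactivator can also fail to start its feedback loop. Transfection supplies far more protein, so it doesn't show that the indicator can detect one provirus.

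For the next attempt, I'd plan around your measured fraction and scale up cells and vector together. Divide the double positives needed by the product of the red fraction and its green share, separately for each condition. At 20% red, with 10% of those green, 250,000 cells give 5,000 double positives. Raising the dose instead adds multiple integrations, which complicates interpretation. Run three checks alongside.

1. Test for limiting transactivator first. Transfect transduced and untransduced indicator cells with the expression plasmid or empty vector, plus a blue or far-red marker, and gate on that marker. If the plasmid turns most red cells green, the reporter is competent and the vector's output is limiting. In parallel, read untransfected wells at 48, 72 and 96 hours. A rising green fraction means a later harvest may help, provided the vector can't spread.

2. The indicator may be a mixed or partly silenced population, which bright GFP in some cells and a fresh vial don't exclude. If many transfected cells stay dark in that test, subclone the line and choose a clone with a uniform response to little plasmid.

3. The construct may express the transactivator poorly because of promoter interference, disrupted splicing or a mutation, all of which independent preparations would share. Sequence the whole plasmid, and check for a self-inactivating 3' LTR, which would remove native LTR activity after transduction. Comparing sorted red-only and double-positive cells by genomic PCR and RT-qPCR separates a deleted gene from a quiet one.

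If native regulation isn't under study, express the transactivator and mCherry from one constitutive promoter with a 2A linker. If it is, keep the independent marker, because linking mCherry to the native transactivator raises overlap only by hiding inactive proviruses. If the indicator checks out, the 8 to 15% is itself a result. Report it alongside the mCherry titer, and don't call red-only cells latent without showing reactivation.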